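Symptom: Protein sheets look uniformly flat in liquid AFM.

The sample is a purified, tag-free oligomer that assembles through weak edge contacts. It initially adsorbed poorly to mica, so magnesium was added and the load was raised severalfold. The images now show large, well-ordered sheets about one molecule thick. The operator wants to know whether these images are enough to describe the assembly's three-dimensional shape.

Likely cause: The conditions that secured adsorption may also have set the shape. A weakly joined sheet stuck directly to mica can conform to it, so these images cannot distinguish natural flatness from flattening.

Remedy: Repeat the experiment with protein that retains its histidine tag and linker, which provide a flexible, cationic attachment. Omit divalent cations and work at pH 6.5 so that the histidines gain charge. Reduce the load to 50–100 ng and allow up to an hour for separate islands to form. Correct poor binding first with pH 6.0 or a little extra protein. Avoid glutaraldehyde, which can disrupt the sheets.

Verification: Measure from neighboring bare mica. Expect a tethered layer to exceed the molecular thickness by something like a nanometer, depending on the linker. Examine profiles from single scans, because patches rearrange. Relief much smaller than one molecule's thickness argues against stacking, and bending in lone islands argues against crowding.

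Limits: Tethered sheets may still be flat. This behavior is known from only one protein family, so see whether your result holds with another linker or a short lysine tag.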